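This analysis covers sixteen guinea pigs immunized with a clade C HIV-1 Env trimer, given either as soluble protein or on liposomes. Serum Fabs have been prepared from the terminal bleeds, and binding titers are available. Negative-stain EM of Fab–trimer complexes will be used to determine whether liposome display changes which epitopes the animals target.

The usual approach is to image Fabs on the immunogen alone, but this can miss responses, particularly at conserved gp41 sites. A whole group can appear negative for an epitope that some of its members target.

We will therefore map all animals on both the immunogen and a stable, native-like clade C trimer they never received, selected for conserved sites and serum binding in ELISA. Each trimer (15 µg) will be incubated separately overnight with 0.5 mg Fab, purified by size exclusion and imaged to similar particle counts.

Epitopes and disassembly will be scored by animal and probe. The primary outcome will be the union of epitopes across probes, treated as a minimum repertoire, because the second trimer can also miss responses. Groups will be compared on each probe and on the union. Differences that disappear with the second probe will not be read as failure to elicit antibodies.

Because supporting evidence is limited, we will repeat matched complexes to assess sampling variation and check key negatives by competition. Negatives will be reported as "not detected with these probes."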